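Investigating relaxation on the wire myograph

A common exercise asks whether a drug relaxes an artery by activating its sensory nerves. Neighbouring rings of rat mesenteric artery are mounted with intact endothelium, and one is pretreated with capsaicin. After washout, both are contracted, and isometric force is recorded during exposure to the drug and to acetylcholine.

Calling the lost relaxation neural because acetylcholine still works may credit nerves with an endothelial effect. Capsaicin releases calcitonin gene-related peptide, which can nearly eliminate stimulated nitric oxide production within an hour, while prostanoids preserve acetylcholine relaxation. Test nitric oxide separately. In companion rings, block prostanoids with 10 µM indomethacin, contract with 70 mM KCl replacing sodium, and apply 100 nM acetylcholine before and after capsaicin or vehicle. A capsaicin-specific decline means that nitric oxide loss could explain the drug result. The evidence comes from one laboratory's perfused mesenteries, so check each preparation.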